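When does finding nothing mean that nothing is there? Prion blots conventionally require protease-resistant bands to shift downward, yet protein dried on steel can survive unshifted, possibly because attachment shields it. Peptide searches conventionally allow two uncut sites, yet rapid digests contain many peptides with more, which are never scored. In each case, the acceptance rule creates the absence.

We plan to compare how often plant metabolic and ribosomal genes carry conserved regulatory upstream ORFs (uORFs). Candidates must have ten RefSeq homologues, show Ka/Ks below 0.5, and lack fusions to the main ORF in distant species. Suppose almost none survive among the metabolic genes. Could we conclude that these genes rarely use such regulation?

The count rests on an all-or-nothing condition, which will erase any true class unable to meet it. Regulators with fused splice variants correspond to the unshifted bands and long peptides. Wherever they occur, our count will run low, and an uneven loss could invent a difference between gene groups.

Fusion in around a quarter of homologous transcripts, spread over distant lineages, is compatible with real regulation and cannot establish misannotation. Before concluding anything:

1. Compute the fused share of transcripts for every candidate and for established regulators.
2. Retain shares below 0.3, provided that this still keeps the known plant families.
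3. Recount both groups, listing candidates just below the line separately as unresolved.
4. Test those in reporters. Higher translation after frameshifting the conserved peptide supports regulation, while no change is inconclusive.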